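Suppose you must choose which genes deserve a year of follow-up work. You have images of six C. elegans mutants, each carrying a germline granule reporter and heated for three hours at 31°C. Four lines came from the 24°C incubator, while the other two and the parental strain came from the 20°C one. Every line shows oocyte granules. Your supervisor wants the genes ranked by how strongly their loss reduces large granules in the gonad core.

You cannot rank all six from these images, because four mutants differ from the parent in upbringing as well as genotype. Growing at 24°C is enough to take large core granules from most animals to a small minority. An irrelevant gene could therefore top your list. The oocyte granules offer no reassurance, since they survive warm rearing, as does induction of an hsp-16.2 reporter.

So regrow all seven strains, well fed, at 20°C from hatching. Where the reporter goes silent, move the whole comparison to a knock-in marker or CGH-1 staining. Pick mid-L4 larvae, wait 18–20 hours, repeat the heat treatment with unheated controls, and image without delay. Once you see that nearly all heated parental animals have large core granules, rank the mutants by how far they fall below that fraction.

We know about this effect from a single laboratory, and its mechanism is unsettled. Add a parental plate raised at 24°C, and you will see how much of a mutant phenotype your incubator can imitate.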